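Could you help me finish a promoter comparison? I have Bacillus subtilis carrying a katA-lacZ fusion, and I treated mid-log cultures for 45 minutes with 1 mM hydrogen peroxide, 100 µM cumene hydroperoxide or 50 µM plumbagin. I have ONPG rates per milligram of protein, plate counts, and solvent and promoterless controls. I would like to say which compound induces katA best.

The usual calculation divides treated activity by untreated activity, but oxidants can disable β-galactosidase or hinder its translation. Each of your compounds could be underestimated to a different degree while all your controls look normal. I suggest this plan.

1. Repeat the exposures with three independent cultures, splitting every flask between RNA and enzyme samples.
2. Quantify katA, lacZ and 16S rRNA by RT-qPCR. Confirm steady 16S levels, near-perfect efficiency and clean reactions without reverse transcriptase. Calculate fold induction as 2^(ΔCt control − ΔCt treated), with ΔCt being target Ct minus 16S Ct.
3. Give extract from untreated, LacZ-containing cells each compound or its solvent for 45 minutes. Add mercaptoethanol only when assaying. Treated activity divided by solvent activity gives retention, which flags damage but cannot correct your cellular values.
4. Expose an operator-deleted fusion identically, watching for activity that drops relative to lacZ mRNA.

Evidence on damaging doses is sparse, so let steps 3 and 4 decide. If either shows a loss exceeding replicate scatter, lower the dose and retest, or compare all three compounds by RNA. Report both readouts, and follow the mRNA wherever they conflict.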